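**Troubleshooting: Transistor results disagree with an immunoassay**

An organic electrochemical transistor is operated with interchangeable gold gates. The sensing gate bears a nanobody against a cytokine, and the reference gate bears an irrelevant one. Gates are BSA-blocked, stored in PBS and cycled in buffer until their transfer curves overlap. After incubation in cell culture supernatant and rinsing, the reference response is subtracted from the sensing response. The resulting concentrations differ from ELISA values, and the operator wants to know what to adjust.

Look first at the reference gate's unsubtracted response. Proteins can raise the potential of a BSA-blocked nanobody gate even when rinsing removes them. The transistor converts this into a current change, and subtraction assigns it to the cytokine. The response is overstated if binding lowers gate potential and understated if binding raises it. A few millivolts matter when specific shifts are of the order of ten. Neither buffer cycling nor a retained-mass measurement will expose the fault.

Test spare reference gates with cytokine-free medium containing the usual proteins, and with the whole calibration range. If they move no more than blanks do, look for another cause. Otherwise, prepare new gates as follows.

1. Attach the nanobodies in buffer with 0.1% BSA. Wash with the same buffer and then with 1× PBS.
2. **Keep both sensing and reference gates overnight at 4 °C in 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS.** This is the step that suppresses the shift.
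3. Wash with 1× PBS and allow 15 minutes in blank sample buffer at room temperature.
4. Wash with 0.001× PBS and acquire the baseline in it.
5. Apply each sample for 15 minutes at physiological ionic strength, then wash and measure as for the baseline.
6. Repeat the protein challenge on conditioned and unconditioned references. The conditioned ones should stay inside the blank spread.
7. Verify that the sensing gate retains its target response and supplies the concentration dependence. Try unrelated proteins on it too, since different nanobody surfaces can move in opposite directions.
8. Call a sample positive only beyond three standard deviations from the protein-exposed reference mean, on the binding side.

This treatment has support from only one surface chemistry, its mechanism is unsettled, and complex samples may still move a reference occasionally. Lysozyme's positive charge may attract acidic analytes, and it cannot be used when measuring lysozyme or egg residues. If it interferes, screen other dilute protein blockers for one that quiets the reference and preserves binding.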